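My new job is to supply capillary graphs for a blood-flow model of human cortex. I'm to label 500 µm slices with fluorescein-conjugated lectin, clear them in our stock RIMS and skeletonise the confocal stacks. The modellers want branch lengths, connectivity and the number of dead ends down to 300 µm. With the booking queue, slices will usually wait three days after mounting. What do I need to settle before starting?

The graph is only as good as my faintest capillary. If a segment sinks into the background, I create two false dead ends and remove a route for flow. I'd be tempted to blame poor lectin penetration or scattering, but fluorescein is a xanthene, and the iohexol in RIMS dims it directly. Longer staining won't remove that loss, and automatic gap closing could invent connections.

Less iohexol means more signal, so I'll test OPTIClear. For 50 mL I need 16 g iohexol, 12.5 g 2,2′-thiodiethanol and 10 g N-methylglucamine in water, with HCl to reach pH 7–8 before topping up. I'll check for an index of 1.47–1.48. Fluorescein will still need more excitation than in buffer, although this medium doesn't make it bleach faster.

First I'll label spare neighbouring slices together and take reference stacks in PBS. Half then go into RIMS, and half into OPTIClear for no less than six hours at 37 °C. I'll image each in its own solution with the reference settings, once equilibrated and again on day three. Each time I'll divide the intensity of the smallest vessels by that of adjacent tissue, near the top and at 300 µm.

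An early tie wouldn't surprise me, so I mustn't stop there. Antibody staining in human brain seems to survive three days better in OPTIClear, but that rests on appearance alone, and mine is a lectin. Could I just dilute our RIMS? That would lower its index, and the apparent benefit over time may not come solely from having less iohexol.

If both are too faint, I'll order an Alexa Fluor 647 lectin. It isn't a xanthene, but I can't assume it's spared, so it gets the same test, with an iodine-free medium as my fallback.

Provided the vessels are bright enough, I'll decide on the deep, day-three ratio: OPTIClear if it wins, and our stock RIMS otherwise.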